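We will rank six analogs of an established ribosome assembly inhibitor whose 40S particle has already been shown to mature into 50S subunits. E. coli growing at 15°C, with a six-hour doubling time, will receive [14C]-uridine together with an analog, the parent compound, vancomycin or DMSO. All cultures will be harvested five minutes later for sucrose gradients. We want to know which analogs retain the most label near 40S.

For each gradient, we will divide counts in a fixed 40S window by total ribosomal counts, subtract the DMSO value and rank the replicate means with confidence intervals.

Exposures approaching a full generation would complicate this ranking, since by then even vancomycin can contribute a 40S particle, perhaps from lysing cells. Our five-minute treatment spans about 1% of a generation, well ahead of such slowly developing damage, and the label reports only newly made RNA. Vancomycin will therefore be read as a routine negative control, and the ranking will proceed without additional time courses or chases.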